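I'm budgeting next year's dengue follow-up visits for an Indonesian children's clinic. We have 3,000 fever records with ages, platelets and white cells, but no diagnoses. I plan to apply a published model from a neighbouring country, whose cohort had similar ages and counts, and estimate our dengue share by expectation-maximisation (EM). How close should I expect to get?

Best answer: You are borrowing a description of two groups and fitting only their mixture. When the borrowed part of any model is off, the fitted part makes up the difference, often with no visible misfit. Brain perfusion MRI has this problem: analyses that treat cerebrospinal fluid as signal-free hand its real signal to nearby grey matter, exaggerating blood flow.

Your equivalent would be non-dengue fevers with slightly lower platelets than those in the original cohort. EM could only explain them as extra dengue. Such differences are the likely, though unproven, reason that it travels badly even between similar populations. An overestimate of roughly a fifth is typical for dengue in your region, which would mean overbudgeting. Individual sites vary too much for you to subtract that as a correction.

Base the budget on confirmed local diagnoses, since no label-free method is dependable. Ask for recent laboratory records, provided that testing was representative. Otherwise, test consecutive eligible children without regard to score. A hundred will give about ±10 percentage points and 400 about ±5. Meanwhile, pencil in the mean unadjusted prediction, which has less typical bias than EM but can still be far out, and cost a range of prevalences around it.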